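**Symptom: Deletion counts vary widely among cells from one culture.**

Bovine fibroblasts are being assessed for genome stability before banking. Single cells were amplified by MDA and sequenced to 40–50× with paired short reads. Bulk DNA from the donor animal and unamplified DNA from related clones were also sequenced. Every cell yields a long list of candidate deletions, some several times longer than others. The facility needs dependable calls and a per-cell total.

**Main fix:** Filter on linkage to heterozygous SNPs, leaving room for one reference-looking read. Require at least two supporting reads and assign the deletion to the allele with more support. Reject it if any linked SNP shows two or more non-supporting reads on that haplotype, or any supporting read on the other. Do not tighten the allowance to zero. Faulty mapping and clipping make genuine deletion reads appear intact, and close to a third of true events would vanish with the chimeras.

**Run order:**

1. Recount support against the consensus of each breakpoint's clipped bases. Include reads above 70% identity that are clipped within 3 bp, or are unclipped but mismatch the reference. Add flanking pairs with inserts more than three standard deviations above the mean.
2. Apply the linkage rule above.
3. Eliminate candidates whose supporting pairs are over 40% inverted, or whose internal heterozygous SNPs average above 10% minor allele fraction.
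4. Eliminate those present in the donor's bulk or lacking informative coverage there.
5. Set a separate cutoff for every cell, which contains the artifacts the allowance admits. Calculate T(c) = candidates with c supporting reads / positions with c phaseable reads. Fit T(c) = k1 + E(c), with E(c) = k2·exp(−k3(c−2)) and nonnegative parameters. Retain calls at or above the lowest cutoff whose upper-tail ΣE/ΣT is under 0.1.
6. Report k1 scaled to the genome, because raw totals omit unphaseable regions.

**If the fit fails or shows no decay:** Exclude that cell.

**If kilobase calls appear:** Regard them as provisional, particularly with junction homology, which favors chimeras. Evidence is thin beyond about 100 bp. Inspect the interval for reduced depth and lost heterozygosity.

**To verify the fix:** Measure recovery of known, phaseable germline heterozygous deletions with the allowance at zero and at one, and repeat whenever depth or chemistry changes. Assess precision against the unamplified clones. Sequencing the same amplified material again cannot rule out early chimeras.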